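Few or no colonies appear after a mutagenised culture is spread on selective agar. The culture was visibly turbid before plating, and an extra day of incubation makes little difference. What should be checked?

Check the viable count first, because dead cells keep a culture turbid and excessive mutagenesis is the likeliest cause. Plate tenfold dilutions of treated and untreated cells on nonselective agar, and streak a known positive strain, if available, on the selective batch. Then work through these possibilities.

1. If survival is very low, reduce the dose or exposure, aiming for roughly 10 to 50% survival. Quench and wash out chemical mutagens promptly.
2. If survival is reasonable but cells went straight onto selection, allow recovery in nonselective medium so mutations can become fixed and expressed. Several generations usually suffice, meaning a few hours to overnight.
3. If the positive control fails, remake the plates, checking the stock concentration and required supplements. Even correctly made plates may be too stringent, so try one to two times the lowest concentration that stops the parent. Find that concentration on agar, in small steps and at your screening inoculum. With an agent that cells use up, such as diamide, a dose that only delays a broth culture can prevent colonies altogether, probably because scattered cells cannot clear it.
4. If those checks pass, too few cells may have been plated. Mutants arising at one in 100 million are easily missed in 100 µL, so concentrate the culture and spread it over several plates.

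If colonies remain scarce, confirm that the mutagen worked by comparing treated and untreated cultures for an easy marker, such as canavanine resistance in yeast. No increase calls for fresh mutagen or a higher dose. A clear increase suggests your trait needs several mutations, making gradual selection in liquid the better route.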